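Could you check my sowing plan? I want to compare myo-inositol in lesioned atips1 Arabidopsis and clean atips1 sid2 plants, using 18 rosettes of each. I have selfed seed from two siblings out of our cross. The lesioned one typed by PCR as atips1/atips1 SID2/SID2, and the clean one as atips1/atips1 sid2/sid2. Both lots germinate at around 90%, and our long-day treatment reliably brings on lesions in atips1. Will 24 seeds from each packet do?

The natural plan is to treat each packet as a uniform line and sow a few spares, and that is correct here.

Trouble would arise if the clean parent had been chosen by appearance alone. Although sid2 is normally recessive, a single copy can prevent atips1 lesions, so a clean plant may be heterozygous and give a mixed family. Your PCR shows that both parents were homozygous at both loci. Neither packet will segregate, and no allowance for dominance is needed.

Sow your 24 seeds per line. You can expect 21 or 22 seedlings from each, which makes 18 very likely. Add a few more if you tend to lose plants at transplanting.

Intermix the labelled pots and move them all into long days at the same age and light level, because later induction reduces lesion formation. Record the lesions, then harvest 18 randomly chosen rosettes per line at the same time of day. You can assign each sample its parent's genotype and proceed with the assay.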